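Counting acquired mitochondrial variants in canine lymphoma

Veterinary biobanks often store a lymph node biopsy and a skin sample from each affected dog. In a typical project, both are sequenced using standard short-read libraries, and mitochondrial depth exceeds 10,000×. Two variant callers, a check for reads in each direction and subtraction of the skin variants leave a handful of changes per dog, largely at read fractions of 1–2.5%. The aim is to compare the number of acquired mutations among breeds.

Most analysts would first total everything above 1%, trusting the depth and filters. Yet recurring technical errors can fool both callers, appear in both directions and narrowly miss the cutoff in skin. Breed totals could then largely reflect artifacts.

Establish the cutoff first. Form a benchmark from concordant calls above 5% in the biopsy and below 1% in skin, with two or more reads per strand, omitting unreliable sites in the dog genome. Chart its substitutions by strand and trinucleotide context, keeping the control region apart. Transitions should dominate.

Next, chart the 1–2%, 2–3% and 3–5% bands, looking for lost strand asymmetry and surplus transversions, notably T>G. If that class has proportion p in a band and r in the benchmark, roughly (p − r)/(1 − r) or more of the band is spurious, assuming a constant true spectrum.

Compare breeds above 5% unless each added band matches the benchmark, and list mismatching bands as unresolved. This default is borrowed from limited human evidence and discards some real variants, so confirm important low calls with independent error-corrected libraries.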